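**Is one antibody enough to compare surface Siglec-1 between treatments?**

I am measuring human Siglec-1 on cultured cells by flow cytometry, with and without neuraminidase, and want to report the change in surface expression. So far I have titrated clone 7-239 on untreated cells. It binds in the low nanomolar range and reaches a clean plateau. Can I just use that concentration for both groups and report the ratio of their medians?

**Best answer**

Siglec-1 binds sialic acids on its own cell, and these can mask it even from an antibody as strong as yours. Each interaction is weak, but the ligands are tethered close by at high density, which plausibly explains their effect. Expect 7-239 to stain more brightly after neuraminidase even when the amount of receptor stays constant. Your plateau doesn't prove that you have reached every molecule.

The most useful change is to add clone 7D2, whose signal shifts only slightly and so better reflects abundance. You couldn't predict this from their descriptions, because both are ligand-blocking antibodies against the terminal domain.

Start with one suspension and give half buffer alone and half enzyme. You can use Clostridium perfringens neuraminidase at 0.4 U/ml for an hour at 37 °C. Look for a drop in MAL-II lectin staining to show that it worked.

Redo your titration with both clones on both halves. Then stain using one probe per tube, because mixing probes can suppress or boost their binding.

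For each antibody, work out:

R = (treated median − treated background)/(buffer median − buffer background)

Now divide the R for 7-239 by the R for 7D2. If that index exceeds one across repeats and 7D2 is almost unchanged, report greater accessibility at similar abundance. If both antibodies show a substantial gain, follow up with something independent, such as surface biotinylation and an immunoblot.

Finally, test a sialylated ligand such as GM3 liposomes. Binding should go up after treatment, and blocking Siglec-1 should prevent it. Don't divide that signal by 7-239 staining, or you will erase some of the unmasking.

This advice rests on sparse evidence from a single engineered mouse line. Weakly masked cells may show no shift, and primary cells or other clones need validating with these same controls.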